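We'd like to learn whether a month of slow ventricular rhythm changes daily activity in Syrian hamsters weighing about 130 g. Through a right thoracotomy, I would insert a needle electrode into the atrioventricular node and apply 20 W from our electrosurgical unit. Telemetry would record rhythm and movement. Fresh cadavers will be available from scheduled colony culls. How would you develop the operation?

Settle the electrode before committing study animals. In 200 g male Sprague-Dawley rats, needles embedded at 20–25 W often stick and cause fatal bleeding, whereas a polished, blunt 0.8 mm tip laid on the surface gives most a block lasting four weeks. If hamster hearts behave similarly, your plan would lose animals to hemorrhage. That comparison is unsettled for hamsters, and even among rat labs some find needles satisfactory.

1. Try both electrodes on fresh cadaver hearts with your unit at 20 W. Look for adhesion, tears and room beside the aorta.
2. If the needle comes away cleanly, keep it as a candidate. If it clings, try surface contact first.
3. If the blunt tip crowds the aorta, test a narrower one, which may ablate too little.
4. Take the better candidate into a small approved pilot with anesthesia, ventilation and analgesia, since cadavers reveal neither bleeding nor block.

Count first-hour bleeding deaths and four-week block against every hamster operated on. Begin the activity study if both are acceptable, and otherwise revise the tip or power.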